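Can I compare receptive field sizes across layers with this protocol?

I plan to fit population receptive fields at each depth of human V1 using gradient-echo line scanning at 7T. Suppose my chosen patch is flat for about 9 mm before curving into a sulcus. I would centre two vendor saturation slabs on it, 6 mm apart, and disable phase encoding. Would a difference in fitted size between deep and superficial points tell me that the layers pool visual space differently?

That interpretation depends on the line staying within the flat patch, and a 6 mm gap does not establish that. In human 7T line scans, the vendor pair passes a wider strip than you prescribe, with the excess depending on your set-up. Signal from curving cortex mixes depths and visual field positions, which can alter fitted sizes without any difference between layers.

Before mapping, shim and set transmit voltage at the patch, then image it using phase-encoded FLASH with and without the slabs. Average ten central cross-line profiles. Compare their full width at half maximum with the flat stretch, and note both outside leakage and retained centre signal.

Tightening the gap also removes signal that your fits need, so avoid jumping straight to overlap. Four custom bands are worth their programming and SAR when you need about 4 mm, which your patch does not require.

Start at +6 mm and expect to have to narrow it. Step down, overlapping only while the centre remains strong enough for fitting, and map at the largest gap whose measured line lies within the flat 9 mm.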